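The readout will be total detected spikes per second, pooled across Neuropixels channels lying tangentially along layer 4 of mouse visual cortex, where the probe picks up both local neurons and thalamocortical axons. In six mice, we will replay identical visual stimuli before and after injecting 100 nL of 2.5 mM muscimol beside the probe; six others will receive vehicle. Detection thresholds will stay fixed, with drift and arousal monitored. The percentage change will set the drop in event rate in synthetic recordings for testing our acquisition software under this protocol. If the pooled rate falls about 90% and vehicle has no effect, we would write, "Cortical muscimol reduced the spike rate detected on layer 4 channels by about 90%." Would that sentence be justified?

The pooled count begins with two sources, local neurons and thalamocortical axons. Muscimol should strongly suppress the former through GABA-A receptors, while the latter can keep firing because their spikes originate in the thalamus. The remaining events could therefore be largely axonal, and a 90% fall would not measure the degree of silencing of cortical neurons. However, the proposed sentence refers to spikes detected on layer 4 channels, which includes both sources. The software test needs that same total, since the acquisition system handles an event regardless of its origin.

Thalamic firing might itself change through loss of cortical feedback. That would still be a consequence of cortical muscimol, and the sentence claims no particular route. Direct spread to the thalamus is unlikely from 100 nL, which corresponds to a sphere about 0.3 mm in radius before diffusion, well short of a structure roughly two millimeters deep.

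Spikes could also disappear between the tissue and the electrode if the injection displaced or damaged cells. The vehicle group tests this, along with elapsed time and adaptation to the repeated stimuli. Drift and arousal are monitored, and the stimuli are identical.

At detection, quieter tissue would lower an adaptive threshold and admit extra small events, but the thresholds are fixed. Noise crossings and overlapping spikes could make the detected change differ from the true change in firing, yet the detected rate is exactly what is being reported and simulated. Six mice per group should be ample to resolve so large a fall.

None of these risks separates the claim from the measurement. If the rate falls about 90% and vehicle has no effect, the sentence is justified as written, and the percentage is suitable for the synthetic recordings. Proceed as planned.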